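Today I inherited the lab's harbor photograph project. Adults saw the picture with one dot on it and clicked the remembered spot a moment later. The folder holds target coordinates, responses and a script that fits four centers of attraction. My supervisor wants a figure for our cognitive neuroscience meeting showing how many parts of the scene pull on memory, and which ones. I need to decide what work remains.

I notice that the script cannot answer "how many," since four is an input. A long pier would become a point, and two nearby roof corners might become one center between them. I could drag the centers onto likely corners, but I would still be assuming four. Any figure from these data needs a caption saying the number was imposed and could be too small.

I need the density itself, and one reproduction barely reveals it. Serial reproduction will compound whatever biases people share. I will set up about 500 chains with uniformly random origins. A trial will have one second of picture plus dot, one second of waiting, and a response on the picture at a randomly changed screen position. Each answer goes on to someone who has never contributed to that chain. I will budget for 20 iterations and extend them if the distribution keeps drifting.

Because this is a scene, I will smooth the endpoints with Gaussians about 0.04 of image size wide, checking that against within-chain standard deviations. If I need finer detail, I can average one Gaussian per chain, using its mean and its covariance plus λ²I, with λ about 0.015 to 0.02.

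I expect uneven patches near edges and vertices, so I will tabulate position, strength and elongation. A peak counts only if both halves of the chains show it and it tolerates other widths.

What else could fool me? Previous trials might carry over, so I will see whether random fillers alter the map. People might have different priors, so I will also run chains within individuals. Clusters might merely mark low noise, so I will test whether neighboring errors agree in direction beyond chance, and map precision with same-or-shifted judgments on a grid. Better sensitivity at the peaks would favor efficient encoding over constant noise, which the chains alone cannot distinguish.

My caption must give exposure, delay, contrast and smoothing. A shorter look or a broader kernel could yield fewer regions from this same harbor.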